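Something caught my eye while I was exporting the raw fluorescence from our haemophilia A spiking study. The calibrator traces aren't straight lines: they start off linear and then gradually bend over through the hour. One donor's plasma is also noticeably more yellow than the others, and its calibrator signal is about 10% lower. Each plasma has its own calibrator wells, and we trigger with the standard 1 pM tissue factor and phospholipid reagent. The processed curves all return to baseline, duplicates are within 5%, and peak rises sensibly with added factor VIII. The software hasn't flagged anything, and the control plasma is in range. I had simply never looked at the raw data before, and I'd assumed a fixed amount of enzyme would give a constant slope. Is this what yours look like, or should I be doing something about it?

Yes, that's how calibrator traces should look, and you don't need to change anything. The enzyme activity is constant, but substrate gets used up and the accumulating fluorescent product absorbs some of the light (the inner filter effect), so the slope gradually falls. The software uses that bend to correct your sample curves.

Yellower plasma also absorbs more light, and a 10% lower signal is unremarkable. That donor's sample wells are dimmed equally, so giving each plasma its own calibrator has already taken care of it.

With tight duplicates, an in-range control and a sensible factor VIII response, you can carry on with the export and use the processed results as they are.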